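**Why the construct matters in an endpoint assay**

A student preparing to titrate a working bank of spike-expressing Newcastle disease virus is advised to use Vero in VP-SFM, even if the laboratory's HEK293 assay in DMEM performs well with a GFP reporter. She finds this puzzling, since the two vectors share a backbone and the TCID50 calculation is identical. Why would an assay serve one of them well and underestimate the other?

A well counts as positive only when virus infects it and the observer recognizes the result. The GFP vector causes strong damage in both cultures and gives similar titers by day 7. The spike vector produces aggregates and a disrupted monolayer on Vero in VP-SFM, but mostly isolated rounded cells on HEK293 in DMEM, where its titer is lower. Success with the reporter therefore cannot validate the vaccine assay.

The cause of the lower titer is unsettled. Infected HEK293 wells may be scored negative because their damage is subtle. Alternatively, the vector may infect or spread less well there, in which case closer inspection would not help. The contributions of cell line and medium have not been separated.

Vero in VP-SFM is more sensitive under either explanation, so the student should adopt the cells and medium together. She should inoculate day-old adherent monolayers with serial dilutions of the bank in 1 µg/mL trypsin, score against uninfected wells on days 4 and 7, and assign the bank its Spearman–Kärber titer from those plates.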